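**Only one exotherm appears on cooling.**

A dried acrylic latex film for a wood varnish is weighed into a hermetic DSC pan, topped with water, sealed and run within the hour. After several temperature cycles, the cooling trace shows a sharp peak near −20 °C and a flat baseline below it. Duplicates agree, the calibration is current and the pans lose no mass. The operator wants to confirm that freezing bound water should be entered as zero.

**Likely cause:** Water has probably not penetrated the film. Cycling does not reliably make up for brief contact, and duplicates share the same error. Total bound water may also be as little as half its soaked value.

**Remedy:** Immerse fresh, preweighed pieces in excess deionized water for a week before they go into pans. Track companion pieces by daily weighing, and specify the soak duration if uptake continues.

Seal a soaked piece and record its wet mass. At 5 °C/min between −60 and 60 °C, heat, cool, heat and cool again. Look between −40 and −50 °C on that last scan.

Convert this signal and the free-water peak to masses by dividing their heats by a stated crystallization enthalpy. Bound water equals wet mass minus dry mass minus free water. The colder signal gives its freezing portion, and the remainder is nonfreezing. Normalize to dry mass.

**If the baseline stays flat:** Soak longer before entering zero. Seven days is established for only a few related acrylics, and yours may be slower.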